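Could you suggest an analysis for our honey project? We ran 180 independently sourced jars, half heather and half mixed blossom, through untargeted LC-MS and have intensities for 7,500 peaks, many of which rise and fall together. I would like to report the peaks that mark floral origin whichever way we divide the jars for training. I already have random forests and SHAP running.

Rank by Gini importance, averaged over 20 differently seeded forests within each of ten training splits. Cut each sorted curve at its knee and take the peaks common to all ten. Because one miss removes a peak, SHAP's often less repeatable selections can empty that list despite comparable accuracy. Other groups' findings vary, so count selections under both metrics using the same splits.

If you prune repeatedly, keep every round. Easily distinguished honeys will still classify well after informative peaks have gone, so revisit earlier rounds when little remains.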